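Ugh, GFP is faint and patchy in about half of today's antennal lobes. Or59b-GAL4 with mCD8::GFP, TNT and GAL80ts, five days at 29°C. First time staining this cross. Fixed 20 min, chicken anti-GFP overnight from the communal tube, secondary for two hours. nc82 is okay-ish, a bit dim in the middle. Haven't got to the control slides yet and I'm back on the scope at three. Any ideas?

Image the controls first at three, with identical settings, because five days of TNT at 29°C could be damaging the axons.

1. If controls are patchy too, suspect staining, which fits the dim nc82 center. Remove the tracheae, use 0.3% Triton and fresh anti-GFP at 1:1000, and give the primary and secondary two days each at 4°C.
2. If only TNT flies show beaded axons, commissure gaps or debris around DM4, especially where nc82 looks good, suspect degeneration. It's worse in young flies and with warmer induction, so try aging adults about eight days at 17°C, then inducing for four at 27.5°C alongside inactive TNT. Recheck the axons and confirm the block with your driver.
3. If axons are smooth but faint with good local nc82, suspect weak induction. Check the incubator temperature and, since half are affected, whether a parental insertion was segregating.

Take stacks that include the nerve and commissure, and keep the faint brains in your analysis.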